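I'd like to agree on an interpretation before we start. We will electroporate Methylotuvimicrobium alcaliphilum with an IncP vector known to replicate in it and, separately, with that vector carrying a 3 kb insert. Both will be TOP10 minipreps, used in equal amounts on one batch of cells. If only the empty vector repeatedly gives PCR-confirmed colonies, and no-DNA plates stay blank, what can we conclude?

Whenever DNA crosses between species, a failure might reflect the cell that made it, because recipients can discriminate by methylation. In your organism, plasmid from hosts lacking Dcm, or both Dam and Dcm, gives no colonies, probably because it gets cut. That would mislead you if the construct came from such a host. But both of yours come from TOP10, which is Dam⁺ Dcm⁺, the right kind of source for M. alcaliphilum.

Read the result in the usual way, then. The cells, pulse and selection work, and the trouble lies with the construct or its particular preparation. Check its concentration, integrity and sequence, and keep growing it in TOP10.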